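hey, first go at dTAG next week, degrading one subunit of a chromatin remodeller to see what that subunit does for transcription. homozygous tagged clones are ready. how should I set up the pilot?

Start with a western dose and time course, aiming for the shortest treatment that removes over 90% of the subunit. Early sampling is what separates direct transcriptional effects from secondary ones.

1. Compare two untreated clones with parental cells for subunit level, growth and a few target genes, since the tag alone can impair function.
2. Try 50 and 500 nM dTAG-13 or dTAGV-1 for 0.5, 1, 2, 4 and 24 hours, with matched DMSO at 0.1% or less. If one works poorly, try the other, as they recruit different ligases (CRBN and VHL).
3. Include parental cells with degrader and, ideally, tagged cells with the matching inactive analogue.
4. Lyse in SDS buffer and sonicate so that chromatin-bound protein is counted. Run a dilution series of untreated lysate to estimate depletion.
5. Blot two or three partner subunits, then check complex integrity by co-IP. If partners disappear or dissociate, your phenotype may reflect more than this subunit.

For the main experiment, measure nascent RNA at the earliest full depletion and about two hours later, in triplicate with spike-ins. I'd use TT-seq, though PRO-seq is better for pausing and SLAM-seq needs fewer cells. Collect matched ATAC-seq samples, since accessibility can change within minutes.

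Add degrader in a little conditioned medium, because a fresh medium change itself perturbs transcription.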